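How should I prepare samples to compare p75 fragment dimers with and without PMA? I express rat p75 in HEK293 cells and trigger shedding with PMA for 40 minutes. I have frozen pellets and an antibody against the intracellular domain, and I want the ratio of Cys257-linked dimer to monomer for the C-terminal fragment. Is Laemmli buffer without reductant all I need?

Best answer: Add 1% β-mercaptoethanol, about 140 mM, to that buffer for every sample. With no reductant, this fragment can smear and give little monomer, probably because it aggregates, so your ratio could come out too high. The transmembrane dimer survives enough β-mercaptoethanol to clear the smear, although the usual 5% risks breaking it. The 1% figure rests on one laboratory's experience, so first run one lysate at 0%, 1% and 5%, separated by empty lanes. At 1%, you want less smear, a distinct monomer and a surviving dimer.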